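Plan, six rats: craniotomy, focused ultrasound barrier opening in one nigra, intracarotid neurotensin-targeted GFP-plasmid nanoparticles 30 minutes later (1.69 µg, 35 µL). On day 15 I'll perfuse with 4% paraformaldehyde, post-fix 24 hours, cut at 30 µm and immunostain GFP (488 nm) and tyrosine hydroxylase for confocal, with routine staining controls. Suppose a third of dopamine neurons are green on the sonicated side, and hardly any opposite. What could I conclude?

Let's ask what could turn these neurons green without GFP. Paraformaldehyde raises background fluorescence and can form fluorescent products with dopamine, while lipofuscin also glows under 488 nm light. However, the dopamine reaction is weak after ordinary aqueous fixation and is best excited at shorter wavelengths. Both nigras also share the perfusion, post-fixation, cutting, antibodies and mountant. Neither those steps nor bleed-through from the tyrosine hydroxylase label would light up a third of the neurons on one side and hardly any on the other.

So we turn to the one-sided steps. Surgery and sonication could leave blood breakdown products and autofluorescent macrophages. To explain our result, that signal would have to fill a third of the dopamine cell bodies as brightly as an immunostain. Injury fluorescence is usually granular, visible in several channels and concentrated in phagocytes, which confocal sections can separate from neurons. It would also remain at full strength in our routine no-primary sections from that side. With those controls satisfactory, it is an unlikely explanation. The plasmid and an unlabelled carrier supply no comparable green signal themselves.

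Finally, the carotid infusion does more than put particles in the blood, since it gives one hemisphere the first pass. If we inject on the sonicated side, both exposure and barrier opening favour that nigra. An intact barrier should largely exclude these particles, so ultrasound is the likely enabler, but measuring its separate contribution would take an infused, sham-sonicated group.

We can reasonably conclude that the combined procedure delivered the plasmid and produced GFP expression in about a third of the dopamine neurons present in the targeted nigra at day 15, with little expression opposite. Autofluorescence does not overturn that reading. Claiming that uptake depended on neurotensin would additionally need a comparison with untargeted particles.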